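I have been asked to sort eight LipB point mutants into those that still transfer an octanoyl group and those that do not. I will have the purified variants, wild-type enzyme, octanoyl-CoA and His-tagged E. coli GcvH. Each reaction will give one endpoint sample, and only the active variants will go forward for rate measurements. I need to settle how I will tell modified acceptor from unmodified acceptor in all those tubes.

My instinct is to book the mass spectrometer, since 126 Da on roughly 16 kDa ought to be invisible on a denaturing gel. For this acceptor that arithmetic misleads. Octanoylated His-tagged E. coli GcvH runs clearly ahead of the apo form on 12% SDS-PAGE, so one gel can hold my whole screen. Nobody knows why it moves faster, but it is not being cut, because its intact mass shows the normal addition of one octanoyl group.

I will set up each variant at 5 µM with 25 µM GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl. Wild-type LipB will be my positive control, and one further tube will get buffer in place of enzyme. After two hours at 30 °C, I will add SDS loading buffer to 1× final. The samples can wait at −20 °C if I cannot run them that day.

I will load equal amounts of GcvH on a 12% gel, with plain apo protein and the no-enzyme tube next to the reactions, and then stain it. A 12% native gel would show product too, but the two forms are less distinct there, so I gain nothing by pouring one.

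The thing I must get right is the direction. The upper GcvH band is unreacted substrate, and the lower one is product. If I assumed that heavier means higher, I could score the screen backward. A lane with both bands means partial conversion, and a lane with only the lower band means that the reaction went essentially to completion.

These calls are qualitative, which is all I need for now. Rates can come later from C18 HPLC. Every mutant that gives a lower GcvH band absent from the no-enzyme lane goes on my list for kinetics.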